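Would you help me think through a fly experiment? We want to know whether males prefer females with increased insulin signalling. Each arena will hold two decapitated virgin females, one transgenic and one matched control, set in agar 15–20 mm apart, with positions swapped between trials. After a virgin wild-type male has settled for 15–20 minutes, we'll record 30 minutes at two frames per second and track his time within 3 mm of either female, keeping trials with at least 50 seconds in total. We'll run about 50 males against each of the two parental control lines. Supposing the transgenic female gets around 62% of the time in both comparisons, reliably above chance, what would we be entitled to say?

I'll start with what the preparation does to the females. Anaesthesia and decapitation remove most rejection behaviour, but the cut also leaks haemolymph, and the agar supplies moisture, either of which might hold a male's attention. The agar could also cover some scented cuticle, although it will hardly dissolve hydrocarbons. Both females get the same treatment, so these effects would have to differ consistently by genotype to turn an even split into 62:38. I see little reason to expect that against both parental lines. Decapitation also usefully removes any eye colour difference caused by transgene markers.

Then I think about forceps and arena surfaces, which can pick up and transfer cuticular hydrocarbons. The male can spread them too while he settles. Transfer between females would make them more alike and weaken a preference, while residues or lighting that favour one position are balanced by swapping sides. Neither is a likely source of this result.

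Finally, I wonder whether time within 3 mm really measures preference. Insulin signalling can enlarge a female or her abdomen, and if the zone were drawn from her outline, she would get a larger target. But chance occupancy would require roughly 60% more area to give 62:38, far beyond what a modest size difference would add. Equal zones centred on each female avoid even that. If males actively favour a larger female, that is still a preference. Males readily court decapitated virgins, so proximity is a reasonable measure, and the 50-second threshold favours neither female.

I would say that wild-type males prefer the females with increased insulin signalling in this assay, giving them about 62% of the time spent near either female. Agreement across both parental controls argues against either insertion alone being responsible. The result does not identify the cue, which could be pheromonal or visual, or show that intact females would gain more matings.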